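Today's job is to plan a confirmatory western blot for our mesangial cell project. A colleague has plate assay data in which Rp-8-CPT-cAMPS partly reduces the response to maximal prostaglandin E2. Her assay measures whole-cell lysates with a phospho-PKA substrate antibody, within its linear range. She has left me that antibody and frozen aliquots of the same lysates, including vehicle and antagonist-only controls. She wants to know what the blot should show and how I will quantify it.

A whole-cell phosphorylation signal sums many substrates and PKA pools, while a downstream function may depend on just one small, saturated pool. That causes trouble when I predict a blot from something like calcium suppression, which can remain maximal as phosphorylation falls. Here, however, the plate response is itself bulk substrate phosphorylation, measured with the same antibody in the same lysates. No downstream step with its own reserve separates her measurement from mine. I can carry her result straight over and predict a partial reduction of roughly similar size.

First, I will thaw the aliquots on ice, keep phosphatase inhibitors present, and measure their protein concentrations.

Second, I will load equal protein from the vehicle, antagonist-only, prostaglandin and combined treatments. All four conditions from each independent culture will go on one gel, along with a short dilution series of the strongest sample to confirm linear detection.

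Third, I will transfer, stain for total protein, probe with her antibody, and collect an unsaturated image. I will integrate the same molecular weight range in every lane and divide by the total protein signal.

Fourth, I will subtract vehicle from prostaglandin alone, and antagonist alone from the combined treatment. Inhibition is then 1 − (increase with antagonist)/(increase without antagonist), calculated separately for each culture.

Finally, I will plot those values beside her plate values and report their mean and spread. Exact agreement is unnecessary, because denaturation and transfer can change how much each substrate contributes. If there is a large mismatch, I will look at background, transfer and sample storage.

I can tell her now to expect a combined-treatment lane between basal and prostaglandin alone. The lysates already in the freezer are all I need.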